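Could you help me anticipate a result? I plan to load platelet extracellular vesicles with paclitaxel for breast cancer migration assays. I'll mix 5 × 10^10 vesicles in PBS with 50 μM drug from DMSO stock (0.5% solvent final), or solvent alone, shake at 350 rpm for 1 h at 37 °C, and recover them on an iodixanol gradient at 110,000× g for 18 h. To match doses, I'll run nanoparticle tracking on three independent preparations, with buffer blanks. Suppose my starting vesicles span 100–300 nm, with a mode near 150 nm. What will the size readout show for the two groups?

Let's follow a vesicle through the day. It first spends an hour in warm PBS with 0.5% DMSO and gentle shaking, which is far too mild to dissolve or fuse its membrane. Paclitaxel meanwhile partitions into the bilayer. Could that swell it? A bilayer typically holds only a few mole percent of this drug, so we might roughly gain a few percent in area and half that in diameter. That is a few nanometres on a 150 nm vesicle, within the usual variation of nanoparticle tracking. A convincing 15 nm shift would need about 20% more area.

Now let's follow the drug. At 50 μM it is well above its aqueous solubility, so some probably precipitates during that hour. Those particles could be counted as vesicles, and buffer blanks wouldn't reveal them. However, we measure after 18 hours on the gradient. Solid paclitaxel is considerably denser than the vesicles and should settle or remain below their band, while small residues tend to dissolve on dilution. To shift the distribution, drug particles would have to make up an appreciable share of the recovered count, which is unlikely. A drug-only gradient would confirm this.

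During that long spin, our vesicle sits in nearly iso-osmotic medium and bands without being crushed into a pellet. It may lose some drug to the surrounding liquid, which matters for potency but would only make the two groups more alike in size.

We should therefore see closely overlapping distributions, both spanning about 100–300 nm with modes near 150 nm, and no reproducible shift from paclitaxel. Any small change from recovery should appear in both groups. We can use the counts to match vesicle doses, but size won't tell us whether loading worked, so the paclitaxel dose needs measuring in the recovered fraction by HPLC or LC-MS.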